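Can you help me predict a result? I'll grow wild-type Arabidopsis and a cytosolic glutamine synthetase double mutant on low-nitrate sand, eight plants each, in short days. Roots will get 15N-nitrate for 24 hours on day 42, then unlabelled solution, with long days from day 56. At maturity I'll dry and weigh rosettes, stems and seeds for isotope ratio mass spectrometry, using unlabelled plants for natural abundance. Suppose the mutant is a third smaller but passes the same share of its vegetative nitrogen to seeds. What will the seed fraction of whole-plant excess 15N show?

Your smaller mutant will probably take up less tracer during the pulse, and individual plants will vary too. However, you are dividing each plant's seed excess 15N by its own total excess, so uptake cancels. A plant that absorbs a third less label and sends the same share to seeds gives the same fraction. Uptake would matter only if enrichment approached natural abundance, which is unlikely after a day of well-enriched nitrate on low-nitrogen plants.

Tracer left in the sand could be absorbed later and go directly to seeds, mimicking remobilization. But nitrate binds poorly to sand, these plants will deplete it quickly, and two weeks of unlabelled feeding pass before long days even begin. With a good rinse after the pulse, little should remain by seed filling.

You also aren't harvesting roots, so your total is really the shoot total. That raises the seed fraction somewhat in both genotypes, but mature Arabidopsis roots hold a modest share of the nitrogen, and their retention would have to differ substantially between genotypes to distort the comparison.

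You should therefore see about the same seed fraction of excess 15N in mutant and wild type, even though the mutant will probably contain less label in absolute terms. Calculate each organ's excess as dry mass times nitrogen concentration times atom fraction excess, then divide the seed value by the sum for rosette, stems and seeds, including shed leaves and silique walls. Equal fractions would correctly reflect equal proportional remobilization despite the size difference.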